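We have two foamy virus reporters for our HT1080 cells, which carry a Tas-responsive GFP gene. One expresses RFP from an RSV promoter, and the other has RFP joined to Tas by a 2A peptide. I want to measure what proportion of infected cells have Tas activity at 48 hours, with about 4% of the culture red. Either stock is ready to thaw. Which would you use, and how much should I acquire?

Only around one constitutively marked cell in ten should be expected to show Tas activity by two days, even in this permissive line. The 2A virus conceals the silent or defective remainder, since its red signal requires Tas expression, so thaw the RSV stock.

Acquire N = k/(f × p) cells, where k is the double positives wanted, f the red fraction and p the green share of red cells. For 400 events, that means 400/(0.04 × 0.1), or 100,000 cells. Evidence for that starting share is narrow, so confirm it in a small preliminary infection.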